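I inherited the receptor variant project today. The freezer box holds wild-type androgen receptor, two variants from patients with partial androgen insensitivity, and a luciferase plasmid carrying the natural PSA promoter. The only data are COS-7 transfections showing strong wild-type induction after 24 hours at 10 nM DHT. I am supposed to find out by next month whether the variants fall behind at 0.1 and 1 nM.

I need wild type to respond before I can detect a loss. Tight binding tempts me to assume it will, but this promoter can drop from strong induction to nearly nothing between 10 and 1 nM. All three receptors would then look alike.

I'll get a tandem-element reporter, which should respond well at 1 nM. Reports vary between labs, so I'll titrate wild type on both plasmids myself, using vehicle and 0.1, 1, 2, 3, 5 and 10 nM. Whichever clearly responds at low doses gets the variant comparison.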